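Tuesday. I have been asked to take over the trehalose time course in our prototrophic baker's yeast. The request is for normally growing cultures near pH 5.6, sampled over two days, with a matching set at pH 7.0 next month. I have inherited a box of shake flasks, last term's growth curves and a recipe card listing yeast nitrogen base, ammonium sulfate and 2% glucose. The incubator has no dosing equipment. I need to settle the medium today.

The card's ammonium will drag the pH into the threes. I could buffer strongly at 5.6, but that would not carry over to 7.0, where roughly 35 mM citrate-phosphate already means a long lag. Going entirely to urea would raise pH and risk sluggish cells.

So I will balance the nitrogen, with 2.5 g urea and 2.5 g ammonium sulfate per liter. That should preserve growth and leave little drift to absorb. I also need 20 g glucose and 1.7 g nitrogen base containing neither amino acids nor ammonium sulfate.

For 5.6, I will add 11.6 mM disodium phosphate and 4.2 mM citric acid. Next month those become 16.5 and 1.8 mM. I will fine-tune with either stock, then filter, as urea does not survive heating well.

I cannot assume our strain behaves like the few already checked. I will compare lag, growth rate and final density with unbuffered flasks, and read pH on days zero, one and two. Losing a few tenths is expected, but a longer lag means cutting the buffer.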